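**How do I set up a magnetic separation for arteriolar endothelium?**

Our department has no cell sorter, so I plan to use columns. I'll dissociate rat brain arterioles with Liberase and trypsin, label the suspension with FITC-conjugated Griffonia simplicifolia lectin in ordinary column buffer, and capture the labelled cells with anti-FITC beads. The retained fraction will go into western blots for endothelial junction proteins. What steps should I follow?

**Best answer**

Establish what the lectin binds before loading a column. In rat brain arterioles dissociated with Liberase TM and trypsin and stained in buffer with EDTA, a usual ingredient of column buffer, it labels smooth muscle and leaves endothelium unstained. Beads follow the label, so you would retain smooth muscle and wash away the cells you wanted. Its success in mouse brain is no guarantee here.

Not every lab gets the same pattern, so check a small portion of your digest on an analytical cytometer.

1. Suspend the cells in 500 µL of PBS containing 0.5% BSA and 2 mM EDTA, with 5 µL of lectin-FITC (Sigma L2895). Leave them for 15 minutes at 4 °C, then wash.
2. Give them 15 minutes at 4 °C in 200 µL of 10% v/v anti-CD31-PE, followed by another wash.
3. Prepare single-stain controls. Use a viability dye and a separately coloured anti-CD11b so that you can examine live single cells without microglia or macrophages.
4. Compare the two signals. Distinct lectin-positive and CD31-positive groups mean that your planned column would probably capture smooth muscle. Substantial double staining means that the lectin binds your endothelium, but it is only suitable for capture if the other cells stay negative. A complete absence of lectin signal tells you nothing until the reagent and buffer pass a positive control.
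5. If you keep a lectin-positive fraction that lacks CD31 and CD11b, label it presumptive smooth muscle. Confirm that by staining for smooth muscle actin or measuring Acta2 and Myh11 by qRT-PCR.
6. Redo the comparison after any change of enzymes, buffer or lectin product.

For the blots, use CD31 as the handle, since it still identifies endothelium in these digests. Label a fresh portion with anti-CD31-PE, capture it with anti-PE beads, measure the CD31-positive share of the retained cells, and lyse that fraction.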